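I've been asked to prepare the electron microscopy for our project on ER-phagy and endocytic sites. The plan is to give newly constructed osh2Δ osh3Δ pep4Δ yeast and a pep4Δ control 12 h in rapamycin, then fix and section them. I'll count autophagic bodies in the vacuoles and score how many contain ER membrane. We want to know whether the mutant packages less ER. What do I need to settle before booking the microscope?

Most people would just treat, fix and count, and I need to decide whether anything speaks against that.

Long rapamycin treatments do fail with fresh end3Δ cells, which are too damaged to analyze by 16 h. There are informal signs that other severe actin-patch defects, such as myo3Δ myo5Δ, do the same. With one of those I'd count dead cells first and, if they died, turn to acute depletion and Atg40-Atg11 colocalization at 3 h.

But my strain is osh2Δ osh3Δ, one of the milder contact-site mutants. It remains assayable at 16 h and keeps bulk autophagy, and I only need 12 h. The pep4Δ mutation preserves autophagic bodies in the vacuole, so there should be plenty to score. A 3 h colocalization assay wouldn't show me their contents anyway.

I'll grow both strains to log phase, add 200 ng/mL rapamycin, fix them in parallel and score coded sections for total and ER-containing bodies. My conclusion will concern Osh2 and Osh3. I'm booking the microscope and keeping the 12 h treatment.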